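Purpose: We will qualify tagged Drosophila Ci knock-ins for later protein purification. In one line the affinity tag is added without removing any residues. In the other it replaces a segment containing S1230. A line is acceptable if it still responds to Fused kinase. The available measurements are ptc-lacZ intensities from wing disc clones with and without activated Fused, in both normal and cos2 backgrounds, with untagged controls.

Analysis: Acceptance will not depend on cos2 clones. There, Fused strongly stimulates intact Ci but leaves variants missing a site cluster unchanged or inhibited, however well they respond with Cos2. We therefore predict no rise for the replacement line, despite its remaining sites.

Separately for each background, we will normalize to same-experiment wild-type borders and test activity with Fused minus activity without it, two-sided. Dose-matched untagged Ci must rise. Because evidence for this reversal is narrow, and does not cover normal signaling, rejection will require comparing borders with and without Fused kinase activity.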